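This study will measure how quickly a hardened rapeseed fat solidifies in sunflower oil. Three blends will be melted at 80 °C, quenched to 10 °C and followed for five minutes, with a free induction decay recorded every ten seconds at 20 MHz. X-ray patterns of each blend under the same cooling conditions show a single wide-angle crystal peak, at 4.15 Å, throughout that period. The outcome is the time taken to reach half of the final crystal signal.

Fitting one function per phase becomes misleading when β or β′ crystals are present, because signal that a single damped sinc misses can be credited to α. Here the lone 4.15 Å peak identifies α as the only detectable form over the entire measurement. There is no β/β′ signal to be misassigned, so the ordinary FID fit is appropriate.

We will fit each decay with S·exp[−½(t/T)²] + L·exp(−t/TL), where the Gaussian represents α crystals and the exponential represents oil. Time will be counted from the excitation pulse, points within the receiver dead time will be excluded, and all parameters will be kept positive. The crystal share of the signal will be S/(S + L).

We will inspect the residuals, plot that share against time since quenching, and interpolate the time at which it reaches half its five-minute value. Each blend will be run in three separate tubes, and we will report the mean and standard deviation. Conclusions will apply to the five-minute period covered by the diffraction patterns.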